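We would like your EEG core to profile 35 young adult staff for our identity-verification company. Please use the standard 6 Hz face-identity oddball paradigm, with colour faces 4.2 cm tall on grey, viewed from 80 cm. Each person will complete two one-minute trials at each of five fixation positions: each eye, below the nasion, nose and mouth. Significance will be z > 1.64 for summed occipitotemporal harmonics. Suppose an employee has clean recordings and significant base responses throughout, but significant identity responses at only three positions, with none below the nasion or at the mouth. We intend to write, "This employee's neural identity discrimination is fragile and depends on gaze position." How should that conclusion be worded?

The oddball paradigm earns its sensitivity in individuals from large faces, typically spanning six degrees or more, fixation near the upper centre of the face, and enough recording to lift a small response above noise. Here the height is 4.2 cm at 80 cm, which subtends 3.0 degrees. Such faces remain recognisable, but the identity response may be smaller, and each position receives only two minutes of data.

Size also limits the manipulation. On this face, the eyes, nose and mouth lie within roughly a degree of one another, so all remain in central vision at every fixation. Ordinary fixation error is an appreciable fraction of that spacing. A true loss of discrimination just below the nasion, with preserved responses at both eyes and the nose, is therefore implausible.

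Clean recordings and significant base responses exclude gross equipment failure and failure to watch the screen. They do not establish sensitivity to the identity response, which is usually much weaker. The lenient threshold is not the main difficulty either, since three chance positives among five independent tests would occur only about once in a thousand people.

Missed responses are far more likely. If the true response were identical everywhere, with an expected z of 2 and unit variability, each test would pass about 64% of the time, and two or more failures would occur in about 60% of such employees. Gaze dependence requires a reliable amplitude difference between positions, which separate significance labels do not supply. Nothing measured defines fragility.

The conclusion should read: "Neural identity discrimination was detected at three of five fixation positions. Responses below the nasion and at the mouth did not reach threshold, which may reflect limited sensitivity with small faces and brief recordings. These results do not establish gaze dependence or reduced face-recognition ability." It is highly certain that this pattern alone cannot support the original sentence.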